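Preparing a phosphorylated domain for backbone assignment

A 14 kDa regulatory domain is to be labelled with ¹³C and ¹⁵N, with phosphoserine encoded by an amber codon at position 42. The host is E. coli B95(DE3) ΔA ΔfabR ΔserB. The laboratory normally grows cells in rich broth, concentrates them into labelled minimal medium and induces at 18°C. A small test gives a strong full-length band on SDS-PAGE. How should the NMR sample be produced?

Grow these cells at low density and express warm. The host lacks release factor 1, so when phosphoserine incorporation falters, near-cognate tRNAs fill the site with ordinary amino acids. Dense, cool cultures can give plenty of full-length protein, up to 90% of it without phosphate.

Dilute an overnight non-inducing starter 1:100 directly into complete labelled medium, such as Celtone complete. Shake at 37°C and add 1 mM IPTG at an OD600 of 0.6–0.8, without concentrating the cells. Stay at 37°C, moving towards 25°C only if solubility demands it.

First rehearse in unlabelled medium at 25, 30 and 37°C, because the evidence is narrow and sites may differ. Run each purified product beside an unphosphorylated control on a Phos-tag gel, and calculate the phosphorylated fraction as shifted intensity / (shifted + unshifted intensity). Rank conditions by this fraction before yield, expecting 10–20% unmodified protein even when things go well. Confirm the labelled batch by Phos-tag and mass spectrometry before recording spectra.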